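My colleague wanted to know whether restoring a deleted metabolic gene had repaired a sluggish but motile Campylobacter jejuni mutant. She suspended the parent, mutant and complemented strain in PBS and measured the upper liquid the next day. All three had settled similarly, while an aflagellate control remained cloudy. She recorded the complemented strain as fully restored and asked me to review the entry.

The entry cannot claim rescue, because the uncorrected mutant passed the same test. The cloudy control shows only that the assay detects total loss of flagella. A partial defect can be invisible in PBS, and switching to plain Mueller-Hinton broth may not help.

She should repeat all four strains in Mueller-Hinton broth with 0.002% Tween-20. Each needs triplicate glass tubes containing 5 mL at OD600 1.0, with 10 µL of 1% detergent stock per tube. She should read the uppermost 1 mL at setup and after 24 undisturbed hours at room temperature, then calculate 100 × (first OD − second OD) / first OD. A reading at 48 hours alone could miss the gap.

Rescue is supported only if the mutant lags and the complemented strain returns toward the parent. This medium is not established for every gene, so she should run PBS and plain broth in parallel and report all three. If none separates mutant from parent, she should judge rescue by flagellar counts and swimming in 0.4% Mueller-Hinton agar.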